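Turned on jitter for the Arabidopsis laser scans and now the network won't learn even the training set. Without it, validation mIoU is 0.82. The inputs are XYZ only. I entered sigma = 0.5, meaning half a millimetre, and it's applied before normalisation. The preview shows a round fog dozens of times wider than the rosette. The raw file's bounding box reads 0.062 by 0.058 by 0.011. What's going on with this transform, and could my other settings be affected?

Your scans are in metres, so sigma = 0.5 is adding half a metre of noise. The bounding box describes a rosette 62 by 58 by 11 mm, and Gaussian noise that size spreads it into a ball two to three metres across, which is the fog in your preview. With only XYZ as input, the network has nothing left to learn from.

Half a millimetre is 0.0005 in these units. Even that may blur Arabidopsis petioles and closely stacked leaves, so I'd start at 0.0001, clipped at 0.0003 if the transform allows it. A useful guide is to keep sigma below about half the median spacing between neighbouring points after downsampling.

Yes, any other length applied before normalisation could be out by the same factor of 1,000. Check translation, crop size, voxel size, elastic distortion and any radius used for outlier removal. Your 0.82 suggests the settings in that run are broadly sensible, so look hardest at anything added along with the jitter. Rotation angles, scale factors, dropout fractions and neighbour counts don't depend on length units.

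Settings applied after normalisation, often including the network's neighbourhood radii, use normalised units instead. If you scale to a sphere of radius one, a unit is roughly 30 mm for this plant, so 0.1 mm is about 0.003. Library defaults often assume that scale, which means a standard jitter of 0.01 would become a damaging 10 mm if applied to your raw files.

Before retraining, print the bounding box of every file to catch any exported in millimetres, then preview a jittered cloud from the side. It should look like the same rosette with slightly roughened leaves. Make sure jitter is applied only to training data, and rerun from fresh weights. Training should recover, with validation near or above 0.82. If it comes out consistently lower, halve sigma or leave jitter off, as clean laser scans may gain little from it.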